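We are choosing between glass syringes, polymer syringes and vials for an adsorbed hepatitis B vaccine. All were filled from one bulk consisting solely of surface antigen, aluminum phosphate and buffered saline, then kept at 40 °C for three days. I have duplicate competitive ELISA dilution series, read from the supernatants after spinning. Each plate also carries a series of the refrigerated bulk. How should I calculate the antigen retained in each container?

Use the refrigerated bulk as the common standard for all three containers. Separate references become necessary when formulations differ in a soluble ingredient that disturbs the assay. Thimerosal, for example, stays in the supernatant and can depress the top of the curve and alter its slope on the coated plate. Your bulk contains no preservative, and the samples and standard share every ingredient, so that mismatch cannot arise.

1. Fit the bulk's optical densities to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration.
2. Carry that top, bottom and slope over to the container samples on the same plate, estimating only their EC50 values.
3. Report retention as 100 × bulk EC50/container EC50. A sample that needs twice the concentration to reach the midpoint has kept half its native antigen.

Apply your routine acceptance checks. The samples should follow the standard's shape, known dilutions should recover at 80–120%, and relative standard deviations should stay within 20%. Rank the containers only where their differences exceed the assay's scatter.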